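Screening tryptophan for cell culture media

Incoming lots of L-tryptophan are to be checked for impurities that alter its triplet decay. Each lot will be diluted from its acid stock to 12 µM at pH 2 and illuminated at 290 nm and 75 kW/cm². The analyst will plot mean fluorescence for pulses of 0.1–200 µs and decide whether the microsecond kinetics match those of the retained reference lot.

1. Make every dilution, including the reference, with 40 mM HEPES. This is the step that matters most. In acid alone, even pure tryptophan gets brighter over pulse widths of 0.5–10 µs, which could bury a difference in triplet decay or be mistaken for contamination. At 40 mM, the brightening is too small to matter.

2. Set pH 2 with HCl after adding the HEPES, because tryptophan's brightness depends on the final pH.

3. Do not cut the HEPES on the grounds that it is normally used near neutrality. It works here, presumably by hastening proton exchange, and the brightening returns as its concentration drops.

4. Do not substitute Tris unchecked, since its ability to suppress the brightening is still an open question. If it is required, start at 40 mM and allow for the pH dependence of the fluorescence lifetime. Accept it only if full-power curves show no rise and fit without a proton-exchange term.

5. Run the reference first to test the diluent. If its curve climbs, remake the diluent. If it only falls, go on to compare the lots.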